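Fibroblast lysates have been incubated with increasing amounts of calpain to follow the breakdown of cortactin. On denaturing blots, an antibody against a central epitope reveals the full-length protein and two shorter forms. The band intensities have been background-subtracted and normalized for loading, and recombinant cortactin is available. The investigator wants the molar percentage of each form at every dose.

Suppose a lane contains N molecules of one form. They must transfer, remain on the membrane and bind antibody before producing signal. In the linear range, these stages combine into one factor, so I = rN.

The form's share of signal is therefore rN/Σ(rN), which generally equals its share of molecules only when all forms have the same r. An intact epitope does not guarantee this. Loading normalization scales the entire lane, so it cannot remove differences in r. Evidence for such differences is qualitative, from a single protein and without an established mechanism, so cortactin needs its own measurement.

Because one intensity cannot determine both r and N, an antibody-independent measure is essential.

1. Generate the forms by digesting recombinant cortactin with tenfold calpain steps from 0.01 to 10 U/ml. Comparable cleavage in lysate may take roughly ten times more enzyme.

2. Analyze matched loads by Coomassie staining and blotting, preferably adding antibodies against both ends to expose overlooked products.

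3. Establish each fragment's boundaries from mass spectrometric coverage relative to intact protein, confirming sites with deletions of about six residues. Calculate its mass M from sequence, since migration can mislead.

4. Stain intensity C roughly follows protein mass, so relative moles are n = C/M. Reference blot intensity W then gives r = W/n. Both readings must be linear, and differences in dye binding make r approximate.

5. Add reference digest to previously denatured lysate to verify the factors and determine each detection limit. Without that limit, an absent band cannot be interpreted.

6. Since I/r is proportional to N, the percentage among tracked forms is 100 × (I/r)/Σ(I/r). Test this against the stained composition of an independent digest.

When the factors are equal within error, they cancel. When one is near zero, division magnifies noise, and that fragment requires another antibody or targeted mass spectrometry.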